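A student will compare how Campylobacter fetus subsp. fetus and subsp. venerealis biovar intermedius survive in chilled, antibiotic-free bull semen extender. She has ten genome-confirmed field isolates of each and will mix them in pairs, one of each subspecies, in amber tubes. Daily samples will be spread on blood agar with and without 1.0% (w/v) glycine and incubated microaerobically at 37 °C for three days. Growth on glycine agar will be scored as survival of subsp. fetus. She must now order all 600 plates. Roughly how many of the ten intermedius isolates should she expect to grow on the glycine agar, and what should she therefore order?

A colony on glycine agar demonstrates glycine tolerance, and the design treats that as proof of subspecies. By the classical definition, subsp. fetus tolerates 1% glycine while venerealis, including biovar intermedius, does not. On that definition the expected number is zero.

These isolates, however, were identified by genome, and no glycine phenotype is stated. Genomic assignment reflects ancestry, whereas tolerance is a graded physiological trait that can change without altering lineage. Intermedius already resembles subsp. fetus in the other traditional test, hydrogen sulfide production, so it is a poor group in which to assume a clean biochemical boundary. Nor is an identification test with a standardized inoculum equivalent to selective plating of samples whose density changes daily.

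The consequence is serious because the cultures are mixed. Any tolerant intermedius would be counted as fetus and then subtracted from the plain-agar total, inflating one survival curve while depressing the other. There is also a risk that chilled, injured fetus cells lose the ability to form colonies on glycine before they die, making the error change with storage time. The plate counts could not separate these effects.

The remaining conditions are sound. Three days of microaerobic incubation at 37 °C suits both organisms, amber tubes are harmless, and omitting antibiotics removes differential drug susceptibility. Pairing gives both strains the same environment and is worth keeping, provided that colonies are identified genetically. The existing genomes make that practical.

She should plan for several intermedius isolates growing, roughly four of ten. That number is a very uncertain estimate, but I am confident glycine is unsafe as the sole identifier. She should order all 600 as plain blood agar and apportion each count by PCR on randomly picked colonies, using a marker checked against her twenty genomes.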